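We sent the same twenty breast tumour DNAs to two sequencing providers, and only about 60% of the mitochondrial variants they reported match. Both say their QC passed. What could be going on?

Most likely the providers use different calling thresholds and filters. Passing QC usually says little about variant accuracy, and 60% agreement is unsurprising if many calls are low level heteroplasmies.

Start by plotting each variant's allele fraction from one provider against the other's, looking up missing calls in the BAMs. If disagreements sit below about 5% and have supporting reads in both, the cause is probably thresholds or depth. Get both sets of FASTQs and run one pipeline, such as Mutect2 in mitochondria mode, with a common cutoff. Start at 5%, since systematic errors below that can survive deep coverage and appear on both strands. Artifacts vary by workflow, so go lower only if each provider's 1 to 5% calls resemble those above: mostly C>T and T>C, without excess transversions such as T>G.

Homoplasmic variants should agree almost perfectly. If they don't, check that both used rCRS rather than the older hg19 chrM, and whether one subtracted germline variants. Different haplogroups for the same DNA indicate a swap. Normalise indels too, and set aside the repeats around positions 310 and 16189.

Low level calls present in only one provider's reads point to the laboratory work. Nuclear copies of mtDNA give recurrent clusters, especially with capture or short amplicons, while PCR errors and FFPE damage give scattered calls that don't replicate. Contamination gives known polymorphisms at a consistent fraction, which Haplocheck will flag. Ask both how they enriched the mtDNA and whether primers were trimmed.

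If differences remain after reanalysis, use the shared calls above your cutoff and confirm any important discordant ones with a fresh, error-corrected library or digital PCR.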